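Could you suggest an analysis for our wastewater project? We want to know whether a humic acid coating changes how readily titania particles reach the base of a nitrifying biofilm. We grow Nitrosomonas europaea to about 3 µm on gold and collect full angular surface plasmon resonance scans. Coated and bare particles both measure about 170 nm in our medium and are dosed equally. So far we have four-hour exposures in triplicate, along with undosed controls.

Base your comparison on how much shallower the dip becomes. Titania scatters strongly, so its arrival within 300–400 nm of the gold should raise the minimum reflectivity. The resonance angle is unreliable this early, because a loosening biofilm can drive it downward for longer than your entire exposure, with or without penetration.

1. Fit a narrow region around every dip to obtain its minimum reflectivity R and its angle. Avoid normalising each curve to its own range, which erases depth changes.
2. Compute ΔR = R(t) − R(t₀), where t₀ is dosing, and subtract the undosed control's ΔR.
3. Compare how quickly and how far ΔR climbs, accepting only lasting differences larger than your replicate spread.
4. Leave the waveguide feature out of the decision, as it can disappear when the total internal reflection edge rounds.
5. Extend a run to 24–48 hours. An angle that finally exceeds baseline supports accumulation at the base.

This approach has little testing across organisms and materials. Since particle-induced restructuring can also lift R, locate the titania by confocal reflectance imaging.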